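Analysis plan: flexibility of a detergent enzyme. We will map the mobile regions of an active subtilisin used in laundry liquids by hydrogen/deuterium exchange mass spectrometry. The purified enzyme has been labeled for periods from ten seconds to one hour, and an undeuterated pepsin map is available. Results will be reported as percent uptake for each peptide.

Each peptide's back-exchange correction requires that it survive in the fully deuterated control. An active protease may cut itself even in 6 M guanidine, removing peptides containing its target residues. We will therefore prepare two controls, one saturated with active-site inhibitor before denaturation and one given solvent alone. The first will supply maximum masses for vulnerable peptides. The second will supply the catalytic peptide, if it survives, because a covalent inhibitor can hide it. Evidence is limited to a different enzyme, so we will check for peptide losses that inhibition prevents.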